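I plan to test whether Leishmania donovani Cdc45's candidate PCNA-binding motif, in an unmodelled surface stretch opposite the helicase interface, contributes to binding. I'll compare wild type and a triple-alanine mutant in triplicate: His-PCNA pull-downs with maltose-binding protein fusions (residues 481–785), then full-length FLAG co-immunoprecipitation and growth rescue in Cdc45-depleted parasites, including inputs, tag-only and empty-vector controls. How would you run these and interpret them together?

The pull-down measures fusion protein retained on beads, whatever holds it there. Without any PCNA interaction, a sticky or aggregated fragment could still give a band, but it would also appear on resin lacking PCNA. That control should accompany MBP alone, using equal amounts of soluble fusion, modest imidazole and a concentration series so that saturation does not conceal weaker binding.

Co-immunoprecipitation reports membership of a shared complex. Cdc45 and PCNA both occupy replication forks, so DNA or other proteins could bridge them even without direct contact. Nuclease-treated lysates, with PCNA normalised to recovered FLAG protein, reduce this problem. Residual association of the mutant would therefore not overturn a clear loss of binding between purified proteins.

Misfolding could mimic loss of a contact in all three assays. However, three alanines would have to destabilise the domain substantially, and an unmodelled surface stretch is probably flexible and contributes little to the core. Its position also makes direct disruption of helicase binding unlikely. Comparable solubility, cellular abundance and nuclear localisation would make general damage a poor explanation, particularly if the same FLAG precipitates retain MCM or GINS.

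The plan is sound, and is best run from purified binding through to rescue, comparing similarly expressed constructs at a depletion level where empty vector clearly fails. If wild type binds above background and the mutant binds less in both assays, the motif contributes to PCNA binding, with the purified system supporting direct contact. Rescue by wild type but not mutant would additionally show that the motif matters for growth, most plausibly through that interaction. Reduced binding with normal rescue would mean that the contact is dispensable or buffered under these conditions. Unchanged binding across the titration would argue against a contribution, and any growth defect would then point to another function of those residues.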